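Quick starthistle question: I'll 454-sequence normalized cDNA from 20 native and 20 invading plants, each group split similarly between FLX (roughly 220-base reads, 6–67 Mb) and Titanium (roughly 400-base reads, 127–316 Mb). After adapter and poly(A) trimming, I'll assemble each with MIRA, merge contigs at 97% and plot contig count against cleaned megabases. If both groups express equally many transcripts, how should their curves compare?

I first wonder whether read length could separate the groups. Longer reads bridge gaps and overlap differently, so Titanium and FLX need not give the same contig count per megabase. Their depth ranges don't overlap either, which confounds chemistry with the shape of the curve. But both groups have a similar platform split, so this effect should be shared at any given depth. To create a group difference, it would need a substantial imbalance in platform use or read length within a platform, and nothing here suggests one.

What might not cancel is heterozygosity. Starthistle outcrosses, and MIRA can split alleles into separate contigs, so a more heterozygous group could appear to express more transcripts. However, most allelic coding sequences differ by roughly 1% or less, and merging at 97% should collapse most of them. The remainder would have to be both common and unevenly distributed between groups to shift a curve much.

I therefore expect the native and invading curves to overlap within plant-to-plant scatter, rising steeply at low depth and flattening as new transcripts become scarce. Both may show a similar step or change of slope between FLX and Titanium, so I would mark platform on the plot and compare groups at matched megabases.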